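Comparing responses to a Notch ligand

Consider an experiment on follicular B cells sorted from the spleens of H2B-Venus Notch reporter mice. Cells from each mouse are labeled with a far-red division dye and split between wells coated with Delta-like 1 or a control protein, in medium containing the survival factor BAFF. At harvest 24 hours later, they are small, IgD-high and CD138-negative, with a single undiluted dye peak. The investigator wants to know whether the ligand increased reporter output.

A direct comparison of Venus fluorescence answers this question. Such readings become misleading when B cells divide and move toward the plasma cell state, because the more differentiated cells are more often dim even within one generation. Marginal zone cells also need care, since many are dim despite high Hes1. Here the cells are purified follicular cells that have remained at rest, and such cells retain the reporter. The ordinary paired analysis is appropriate.

1. Acquire both conditions with identical cytometer settings, using single-color controls for compensation.
2. Gate live, single B cells in the same way in every sample, and confirm that survival is comparable between conditions.
3. Measure autofluorescence in follicular cells from a reporter-negative mouse handled in parallel.
4. View the Venus histograms, take the median for each well, and subtract the reporter-negative median. Average any replicate wells from the same animal and condition.
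5. For each mouse, subtract the control value from the ligand value. A fold change is also useful, provided that the control signal lies comfortably above background.
6. Report the mean paired difference with its confidence interval, treating the mouse as the unit of replication.

A consistent increase means that the ligand raised reporter output during the incubation. Both conditions began with the same cell suspension, so Venus made in the animal contributes equally to their starting values. Because the protein is long-lived, the difference reflects accumulation over the culture period and does not give the signaling rate at the moment of harvest.

No adjustment for division or differentiation stage is needed, since the samples contain only one generation and one stage. The investigator can report the comparison as it stands.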